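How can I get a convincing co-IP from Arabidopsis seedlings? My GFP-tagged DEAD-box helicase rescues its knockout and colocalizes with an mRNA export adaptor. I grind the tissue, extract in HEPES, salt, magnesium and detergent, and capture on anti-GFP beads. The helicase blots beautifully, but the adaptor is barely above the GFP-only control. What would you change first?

Change the buffer and keep your wild-type line. The helicase may be letting go of the adaptor as it hydrolyzes ATP, a reaction you can block by removing magnesium.

Divide your powder three ways. Extract one part with 1 mM EDTA and no added magnesium or ATP, another with 5 mM magnesium acetate, and the last with magnesium plus ATP or nonhydrolyzable AMP-PNP. Do include that last tube. Nucleotide dislodges certain partners, but others depend on it, as the human export adaptor ALYREF does with UAP56.

Capture for an hour at 4°C and wash three times without switching buffers. Divide the adaptor signal by recovered helicase, then choose whichever condition gives the best enrichment over GFP alone. Support for EDTA comes from very few helicases in insect cells, so let your own blot decide.

Someone will probably suggest a Vasa-style E→Q substitution in motif II. That can reduce partner recovery even when the mutant still grips RNA, so adopt it only if it beats wild type in this same assay.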